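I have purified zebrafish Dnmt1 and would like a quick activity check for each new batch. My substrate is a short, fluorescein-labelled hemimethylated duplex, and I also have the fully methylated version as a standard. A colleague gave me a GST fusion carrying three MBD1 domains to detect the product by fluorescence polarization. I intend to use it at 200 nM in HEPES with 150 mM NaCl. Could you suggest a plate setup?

Change the detection conditions first. At 150 mM NaCl, expect this fusion to bind both duplexes almost equally, so good batches could look dead. Its extra domains probably strengthen nonspecific electrostatic binding, which salt suppresses.

Start at 400 mM NaCl and 1.5 µM fusion, with 10–20 nM DNA in 20 mM HEPES, pH 7.4, and 0.5 mM each of EDTA and DTT. Results vary between laboratories, so use your first plate to check this. Titrate the fusion to several micromolar against each duplex at 150, 300 and 400 mM NaCl. Choose a salt level that separates the dissociation constants widely while fully methylated DNA still nears saturation. Set the protein near the square root of their product, and confirm that 0–100% product mixtures read linearly.

For batch testing, run Dnmt1 without NaCl, since salt is likely to inhibit it. Add an equal volume of 3 µM fusion in 800 mM NaCl, or twice your tuned concentrations. Read after 10–15 minutes alongside the standards.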